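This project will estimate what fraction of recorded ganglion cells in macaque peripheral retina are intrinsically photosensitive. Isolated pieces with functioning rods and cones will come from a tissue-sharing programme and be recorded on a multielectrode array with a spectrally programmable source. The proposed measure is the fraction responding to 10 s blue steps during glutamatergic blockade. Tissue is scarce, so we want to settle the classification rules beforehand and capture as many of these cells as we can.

Array counts arise only when light changes a cell's firing, so weak melanopsin currents can go unrecorded. In red-cone mouse retina, short blockade steps can detect as few as about a third of putative photosensitive units. We will treat a macaque shortfall as a risk, and check it because results vary even between mouse laboratories.

We will first validate melanopsin-high and melanopsin-low spectra matched for all three macaque cone classes, at intensities expected to saturate rods transiently. Pilot pieces will receive these interleaved before drugs, followed by 10 s and 60 s steps under blockade. A spectral pass will require greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025) without a comparable onset rise.

Either test will qualify a unit as putative, with each group reported separately. Limited mouse evidence suggests that a third of positives could be spurious, and we cannot assume that rate here.

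We will discontinue spectral testing if validation fails or its unique passes do not exceed those from permuted trial labels. We will extend blockade steps if that recovers most such units, and otherwise proceed with both assays.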